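Why doesn't a uniform assay make its subjects uniform? I've been reading about a cancer cell line that, after several days on reduced serum, forms hardly any colonies in soft agar. The agar contains full serum, so the shortage is already over. Nobody knows why its effect persists.

Then there are mice that learn to fear a tone more readily after watching others receive shocks with it. House the observers alone from the day before, and they freeze less in their own training, although the procedure is identical. That is unexplained too. I see no shared mechanism, but each time, routine upkeep helps decide a later result.

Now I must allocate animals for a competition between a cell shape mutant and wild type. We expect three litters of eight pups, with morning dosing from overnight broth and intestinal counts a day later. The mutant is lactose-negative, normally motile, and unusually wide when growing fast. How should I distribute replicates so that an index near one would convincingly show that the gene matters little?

Every replicate would inherit the same upkeep. The night in broth is my serum history or my cage arrangement, and the gut is the test that I'm trusting to erase it. What those cases can't tell me is that some shape mutants look normal once growth stops. Mine might enter the gut in that state, and all 24 pups would agree on too mild a defect.

A deficit of around fiftyfold can shrink below twofold with an overnight inoculum. The evidence is narrow, but more replicates wouldn't protect me. I'll split each litter, giving four pups both strains in stationary phase and four both in exponential phase. Each litter gets fresh cultures, checked by microscope and matched for viable dose. I'll calculate indices against each inoculum's plated ratio and compare their logs between arms, allowing for litter. Only if both sit near one will I say that the gene contributes little in this model at 24 hours.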